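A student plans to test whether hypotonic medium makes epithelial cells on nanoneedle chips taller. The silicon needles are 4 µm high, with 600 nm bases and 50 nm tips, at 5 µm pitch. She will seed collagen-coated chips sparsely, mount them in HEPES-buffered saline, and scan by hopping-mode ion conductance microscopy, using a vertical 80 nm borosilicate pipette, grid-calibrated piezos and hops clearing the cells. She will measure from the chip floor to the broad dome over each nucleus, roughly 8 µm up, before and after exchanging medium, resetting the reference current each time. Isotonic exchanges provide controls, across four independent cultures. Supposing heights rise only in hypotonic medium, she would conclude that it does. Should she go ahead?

Height here is the difference between two surfaces, so we should ask whether either could appear to move in hypotonic medium alone, where the isotonic controls wouldn't catch it.

Conductivity is the obvious candidate. Diluting the saline lowers the pipette current, which could make the probe stop early. However, she resets the reference, and the stopping point depends on a fractional drop in current. Any remaining shift from surface charge or the mismatch between pipette and bath should be roughly tens of nanometres. Meaningful swelling of an 8 µm cell would be roughly hundreds of nanometres or more.

Now let's draw the pipette among the needles. Could its side strike one before the tip senses the floor? Assuming an ordinary taper, the pipette is roughly 0.5 to 1 µm wide at 4 µm above its tip, while the gaps are 4.4 µm even at the needle bases. A vertical probe has ample room, and sparse seeding leaves exposed floor. The sharp needles themselves may look broadened or shortened, but their shape doesn't enter her measurement.

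At the other end, the nuclear dome is broad, nearly level at its summit and about 4 µm above the needle tips, which suits this technique well. The hops clear the cells, and sensing without contact should barely indent them. The piezos are calibrated, and measuring against the floor removes any overall vertical offset caused by the exchange.

Finally, could needles puncture the cells, or could flow lift them? Both should also affect the isotonic exchanges. Cells might partly recover their volume during a slow scan, but that would shrink a rise rather than create one.

She should go ahead as planned. If heights rise clearly and only in hypotonic medium, I would be fairly confident that it makes these cells stand taller on the chips, with little risk that the probe produced the effect.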